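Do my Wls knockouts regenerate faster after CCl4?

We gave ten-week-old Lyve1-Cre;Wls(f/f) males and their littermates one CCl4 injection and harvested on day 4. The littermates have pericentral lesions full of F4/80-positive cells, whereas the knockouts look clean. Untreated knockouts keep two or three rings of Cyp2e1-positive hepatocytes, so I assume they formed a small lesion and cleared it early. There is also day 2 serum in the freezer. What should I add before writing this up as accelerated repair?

Accepted answer: Run ALT and AST on that serum first. Your knockouts may never have had a detectable lesion. When endothelial Wls is absent before a single dose, expect mutants to resemble vehicle-treated mutants, while littermates show high enzymes.

Those Cyp2e1 rings do not demonstrate that any cells died. Perhaps they activate too little CCl4, although that explanation is untested. Protection itself rests on small numbers of mice, so run a pilot with vehicle groups, necrosis scoring and an earlier bleed to look for mild, transient damage.

Measure injury afresh in any other line, too. Stellate cell depletion reduces it substantially without abolishing it, and endothelial Rspo3 deletion affects glutamine synthetase (GS) while leaving injury unchanged. Weak pericentral markers cannot tell you which outcome you will get.

A claim about repair requires both groups to start with the same wound:

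1. Breed Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, and leave them uninduced until dosing.
2. Inject CCl4 on day 0. Only then start three consecutive daily tamoxifen doses in both groups.
3. Keep parallel groups of each genotype without CCl4 to reveal what deletion does alone.
4. Require comparable ALT/AST elevations on day 2, backed by histology and perivenous F4/80-positive infiltrates on days 3–5. A mismatch here confounds everything that follows.
5. Quantify GS, Cyp2e1 and E-cadherin zones at roughly days 5, 7 and 15, relative to each genotype's baseline.

You will probably find impaired restoration of zonation. Controls should look nearly normal by day 7, while mutants should still have almost no GS, narrow Cyp2e1 and perivenous E-cadherin on day 15. Only persistent E-cadherin spread counts, since healthy repair also produces it on days 2–5. Likewise, absent GS is no proof of necrosis, because deletion removes it too.

When you write up, say "endothelial Wnts," as this driver cannot distinguish sinusoidal from central vein sources.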